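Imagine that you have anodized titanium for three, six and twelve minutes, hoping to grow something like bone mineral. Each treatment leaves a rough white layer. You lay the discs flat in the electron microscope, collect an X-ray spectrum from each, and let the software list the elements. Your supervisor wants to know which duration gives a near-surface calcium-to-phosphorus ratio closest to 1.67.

Don't choose yet. Viewed from above, such layers can give ratios as much as 0.5 higher than they do in section, so a calcium-poor coating may look ideal while real apatite loses. The shift differs among coatings, which rules out subtracting a constant. Instead, polish a cross-section of each and run three or more EDS lines across it. Keep the outermost 2 µm, without resin, pores or the titania underlayer, and divide average calcium atomic percent by average phosphorus atomic percent. This tends to match diffraction better, but the evidence is slim, so collect patterns too.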